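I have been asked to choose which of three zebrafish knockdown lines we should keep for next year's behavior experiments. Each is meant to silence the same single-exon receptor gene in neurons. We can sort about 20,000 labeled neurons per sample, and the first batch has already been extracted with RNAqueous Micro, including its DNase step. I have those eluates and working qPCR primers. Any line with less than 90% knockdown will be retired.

The decision rests on the last tenth of the signal. My primers cannot distinguish this gene from its cDNA, so leftover genomic DNA could make a well-silenced line look leaky. RNAqueous's bundled DNase can leave DNA behind, and some may survive another digest.

Before ranking anything, I will run 2 ng of each RNA without reverse transcription, alongside no-template controls. I will target a reference gene with primers that amplify genomic DNA, and a multicopy repeat, whose abundance reveals residue the gene misses. A weak repeat signal alone means traces, making further digestion optional. If the gene amplifies too, I will add a heat-labile double-strand-specific DNase and retest. Within each assay, the fraction remaining is about 2^(Cq untreated − Cq treated).

For new sorts I will use RNeasy Plus Micro, whose gDNA Eliminator column alone usually removes nearly everything at low input. That preference rests on limited whole-embryo evidence, so I will pilot it on neurons. I will judge the lines once the receptor's own no-RT signal is negligible.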